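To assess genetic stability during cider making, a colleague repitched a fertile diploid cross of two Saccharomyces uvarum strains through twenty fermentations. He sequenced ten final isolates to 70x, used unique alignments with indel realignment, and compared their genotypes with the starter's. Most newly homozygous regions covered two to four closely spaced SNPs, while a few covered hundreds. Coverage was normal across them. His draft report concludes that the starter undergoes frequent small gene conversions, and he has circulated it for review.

Most of these regions rest on two to four SNPs close enough to sit on the same reads. One alignment problem could make such a cluster appear homozygous, even with the processing used here. Normal coverage argues against a deletion but does not show that the genotype is right. The conclusion is therefore unsupported so far.

The revised count should include only runs with ten or more consecutive SNPs from one parent, assessed before any merging. The smaller regions belong in a table of unconfirmed candidates and should not be called conversions.

That threshold has a narrow empirical basis and needs checking in this species. He should sporulate several of the isolates and sequence a full four-spore tetrad from each. A real region gives 4:0 segregation, while 2:2 or an occasional 3:1 shows that the isolate remained heterozygous. For each SNP count, he should divide contradicted regions by tested regions, then set the threshold where that fraction reaches zero and stays there.

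The report should show totals at several thresholds and acknowledge that some real small changes will be missed. Any candidate important to cider quality can be checked by Sanger sequencing and reported separately.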